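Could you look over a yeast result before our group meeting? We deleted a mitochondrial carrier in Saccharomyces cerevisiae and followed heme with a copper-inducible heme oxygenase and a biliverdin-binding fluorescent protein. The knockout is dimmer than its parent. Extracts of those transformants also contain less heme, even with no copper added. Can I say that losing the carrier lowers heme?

So far, you can say that only of cells carrying the sensor. The oxygenase consumes heme, and leaky expression without added copper could affect each strain differently. Your extracts came from those same cells, so the deletion alone might even raise heme.

Grow both strains in parallel with empty vector, uninduced sensor and induced sensor, using biological replicates. Measure heme chemically per unit biomass, then divide knockout by parent for each condition. Base your claim on the empty-vector ratio. Evidence for reversal is limited and bacterial, so yeast needs its own check.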